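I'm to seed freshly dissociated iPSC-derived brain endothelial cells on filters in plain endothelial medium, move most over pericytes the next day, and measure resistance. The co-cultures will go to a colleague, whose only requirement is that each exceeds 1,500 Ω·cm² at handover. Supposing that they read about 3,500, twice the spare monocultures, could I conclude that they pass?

These cells get pulled apart shortly before their performance is judged, and rough treatment tends to depress function. Here, plating without a day in 10 µM Y-27632 can halve monoculture resistance, even with fresh cells. Pericytes restore it, so recovery can pose as barrier induction.

That may well happen on my plate. To mislead me, though, the weakened monoculture has to enter the decision, and my colleague's criterion is an absolute reading on each co-culture. An insert at 3,500 clears it however it got there.

So yes, they would pass. I'll plate as planned, subtract the blank, multiply by filter area, and hand over every co-culture above 1,500.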